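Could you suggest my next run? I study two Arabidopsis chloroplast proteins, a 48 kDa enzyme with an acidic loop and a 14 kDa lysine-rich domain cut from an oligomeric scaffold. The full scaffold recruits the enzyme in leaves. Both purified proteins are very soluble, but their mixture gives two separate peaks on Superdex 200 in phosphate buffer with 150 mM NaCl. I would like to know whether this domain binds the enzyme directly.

Make your next run nearly salt-free. Your proteins probably attract through opposite charges, and the isolated domain has lost the scaffold's multiple contacts. Salt screens the remaining attraction while the column dilutes and separates the partners. The customary reduction to 50 mM NaCl can leave ten times too much, since such a complex may hold at 5 mM and mostly separate at 10 mM.

1. Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use that buffer for mixing and running. Even 3% carryover of your old stock would nearly double the NaCl.

2. Leave out the phosphate. Ionic strength is I = ½Σcz², with c the concentration and z the charge of each ion. At 20 mM, phosphate contributes over 40 mM, against about 7 mM for HEPES.

3. Add a twofold molar excess of the domain to the enzyme and leave it on ice for five minutes. Check for precipitate before injecting. If either protein aggregates without salt, this approach is unsuitable.

4. Run each protein alone too, and look by SDS-PAGE for the domain moving into the enzyme's fractions. Free domain may stick to the resin. That loss is acceptable, but a missing peak does not show binding. Recover it with high salt and re-equilibrate thoroughly.

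5. Repeat at 10, 20, 50 and 150 mM NaCl. The evidence behind these thresholds is narrow, so find your own limit.

6. Confirm without resin, because low salt encourages nonspecific binding. Start native mass spectrometry near 5 mM ammonium acetate and read the stoichiometry from the masses. Microscale thermophoresis in running buffer with 0.05% Tween 20 can test whether neutralizing the acidic loop weakens binding.

A positive result would show direct binding in this buffer. Whether avidity sustains that contact in chloroplasts needs its own test.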